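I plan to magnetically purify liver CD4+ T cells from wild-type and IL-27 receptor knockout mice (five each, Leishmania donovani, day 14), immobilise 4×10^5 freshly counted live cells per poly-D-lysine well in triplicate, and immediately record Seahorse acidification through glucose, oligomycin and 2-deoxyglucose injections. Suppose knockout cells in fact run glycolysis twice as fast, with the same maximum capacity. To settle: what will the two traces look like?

Acidification scales with the number of active cells in the well, so unequal survival during isolation is worth a thought. However, the cells are counted live after purification, plated at the same number and read immediately. Poorer survival in one genotype would lower its yield without lowering the number plated. To create or erase a twofold difference, about half of one group would have to die between counting and reading, and nothing here suggests that.

The traces should therefore follow the metabolism. In glucose-free medium, acidification is mostly non-glycolytic. Adding glucose reveals the working rate of glycolysis. Oligomycin blocks mitochondrial ATP synthesis and drives glycolysis towards its maximum, and 2-deoxyglucose then shuts it down. For the knockout to run twice as fast under the same ceiling, wild-type cells must be using no more than half their capacity.

Both traces will start low and close together. After glucose, the knockout will rise about twice as far above baseline as the wild type. After oligomycin, the wild type will make the larger jump and the two will meet at about the same plateau. After 2-deoxyglucose, both will fall back to near baseline. In illustrative units above baseline, wild type might go 0, 10, 30, 0 and knockout 0, 20, 30, 0. The knockout thus shows doubled glycolysis, equal capacity and a smaller glycolytic reserve.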